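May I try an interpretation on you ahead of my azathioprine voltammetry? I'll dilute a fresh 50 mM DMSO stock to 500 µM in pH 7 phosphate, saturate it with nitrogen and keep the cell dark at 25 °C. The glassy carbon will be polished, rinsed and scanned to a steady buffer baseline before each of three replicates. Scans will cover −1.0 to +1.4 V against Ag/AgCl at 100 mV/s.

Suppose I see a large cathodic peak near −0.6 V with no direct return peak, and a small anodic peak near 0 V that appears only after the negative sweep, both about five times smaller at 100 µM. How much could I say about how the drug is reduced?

The most easily reduced part of azathioprine is the nitro group on its imidazole ring. In neutral water, such groups usually take four electrons and four protons to give a hydroxylamine, which can be oxidised to the nitroso compound at a much more positive potential.

Could the DMSO contribute? You have 1%, and it would dilute along with the drug, so the fivefold drop alone doesn't exclude it. But DMSO is inactive on glassy carbon near both −0.6 and 0 V, and that amount barely affects pH and changes viscosity by only a few percent. It won't make or appreciably distort either peak.

So I'd read the cathodic peak as chemically irreversible reduction of the drug's nitro group, most likely to the hydroxylamine. The anodic peak needs the negative sweep first, so it belongs to a reduction product, and it fits two-electron, two-proton oxidation of that hydroxylamine to the nitroso form. You can reasonably propose that pathway, with the electron counts and product identities inferred from established nitro chemistry.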